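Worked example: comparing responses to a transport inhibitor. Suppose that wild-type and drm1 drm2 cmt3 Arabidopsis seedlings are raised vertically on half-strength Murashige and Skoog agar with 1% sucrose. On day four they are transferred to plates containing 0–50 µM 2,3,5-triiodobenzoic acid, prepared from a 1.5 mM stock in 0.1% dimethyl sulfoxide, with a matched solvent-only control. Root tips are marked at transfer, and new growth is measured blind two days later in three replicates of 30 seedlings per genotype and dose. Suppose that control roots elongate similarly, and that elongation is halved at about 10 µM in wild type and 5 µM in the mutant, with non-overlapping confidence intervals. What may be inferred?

The obvious reading is that the mutant is about twice as sensitive to 2,3,5-triiodobenzoic acid (TIBA) as the wild type, since half the concentration produces the same proportional inhibition. Control roots elongate similarly, so the difference is not explained by a mutant that simply grows slowly. Marking the tips restricts the measurement to growth after transfer, and blind scoring, replication and separated confidence intervals support a real shift.

Could the solvent be responsible? Dimethyl sulfoxide can affect root growth, generally at concentrations of several tenths of a percent and above. Here, however, the stock itself contains only 0.1%. The highest dose, 50 µM, is a 30-fold dilution of that stock, leaving about 0.003% solvent in the plate. The amounts delivered with 5 and 10 µM TIBA are only about 0.0003% and 0.0007%. Even the top dose therefore carries roughly a hundredth of the level at which trouble might begin. To create the difference, this trace would also have to inhibit the mutant more than the wild type, yet the two grow alike on the matched solvent control. The solvent cannot reasonably account for the result.

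The straightforward inference holds. Under these conditions, primary root elongation in drm1 drm2 cmt3 seedlings is roughly twofold more sensitive to TIBA, with half-maximal inhibition at about 5 µM against 10 µM. Because TIBA inhibits polar auxin transport, this is consistent with the loss of these DNA methyltransferases altering auxin transport, distribution or response, although a growth curve does not identify which. The mutant maintains normal elongation without the inhibitor but is less able to sustain it when transport is disturbed.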